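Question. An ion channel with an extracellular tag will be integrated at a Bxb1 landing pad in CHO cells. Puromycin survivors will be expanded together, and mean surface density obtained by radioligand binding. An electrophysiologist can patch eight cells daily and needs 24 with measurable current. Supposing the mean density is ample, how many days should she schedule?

Model answer. The timetable depends on single cells, whereas the evidence concerns a batch selected for a different trait. A generous batch average can coexist with many members that contribute nothing.

Three days assumes that every survivor carries enough channel. If half did not, she would finish with about twelve useful recordings.

A common insertion site and drug resistance are no guarantee of uniformity. Flp-In pools of some GPCRs extend from undetectable to very high expression. As the cause is unknown, this is only a suspicion for a channel in another system, but it is easily checked.

She should provisionally cost negative fractions of 0, 0.25 and 0.5, giving about three, four and six days, and longer if many positives are dim. Before booking, she should stain chilled live cells, measure the negative fraction f against parental cells by flow cytometry, and allow at least 3/(1 − f) days.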